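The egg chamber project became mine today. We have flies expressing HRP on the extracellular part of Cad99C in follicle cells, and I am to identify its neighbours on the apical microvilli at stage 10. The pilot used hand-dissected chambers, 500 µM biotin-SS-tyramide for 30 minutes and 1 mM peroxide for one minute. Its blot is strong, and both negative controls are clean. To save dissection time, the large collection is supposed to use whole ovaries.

First I need to see where that biotin sits. At this dose, it could be mostly on the basement membrane, across the cell from Cad99C. Spare radicals seem to move on once local targets are used up. Omitting HRP or substrate would abolish that signal too, so the controls say nothing about distance.

The main job is to bring the dose down until biotin and Cad99C staining peak together in full-depth images. I'll try 500, 50, 40, 20 and 10 µM with timing and peroxide unchanged. Dissected chambers may need to go as low as 10 µM. A 15-second reaction is my fallback.

I'll score each cell as R = (apical intensity − background) / (basement-membrane intensity − background), looking for high R with signal I can detect every time.

I can't carry that dose over to whole ovaries. They need their own series, which should cover 40–80 µM. Those figures have only a little imaging behind them, so pictures of my final preparation will decide when I book the mass spectrometer.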